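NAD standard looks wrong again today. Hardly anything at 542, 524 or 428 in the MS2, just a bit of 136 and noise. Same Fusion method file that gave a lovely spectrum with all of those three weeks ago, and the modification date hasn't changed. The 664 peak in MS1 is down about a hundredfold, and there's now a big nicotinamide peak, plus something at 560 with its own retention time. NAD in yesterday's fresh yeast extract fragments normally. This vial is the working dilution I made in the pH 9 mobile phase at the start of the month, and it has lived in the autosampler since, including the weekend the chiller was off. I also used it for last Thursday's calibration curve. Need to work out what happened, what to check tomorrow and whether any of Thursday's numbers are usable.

My working standard has almost certainly hydrolysed. NAD+ is unstable at pH 9, especially when warm, and cleaves to nicotinamide (123.055) and ADP-ribose (560.079). The separate retention time shows that 560 formed before the source, and the MS2 is poor because so little precursor remains. The normal yeast spectrum clears the instrument and method.

Tomorrow I'll make fresh stock from powder in water and check its concentration at 260 nm, where 50 µM should read about 0.90 in a 1 cm cell. That can't vindicate the old vial, because ADP-ribose absorbs there too. I'll inject a blank, the fresh standard, the old vial and a new dilution of the original stock at matching concentrations. If the fresh one also looks weak, I'll spike it into yeast extract to check for losses in neat solution.

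Thursday's absolute NAD concentrations are unusable as they stand, since degraded calibrants inflate results even when the curve is linear. I'll compare Thursday's 664, 560 and 123 areas with those from three weeks ago to see how far it had gone. Relative comparisons from sample peak areas should survive if QCs were stable and responses linear. For concentrations, I'll rerun frozen extracts against a fresh curve, or re-extract.

From now on, I'll keep single-use aqueous aliquots at −80 °C and dilute on the day.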